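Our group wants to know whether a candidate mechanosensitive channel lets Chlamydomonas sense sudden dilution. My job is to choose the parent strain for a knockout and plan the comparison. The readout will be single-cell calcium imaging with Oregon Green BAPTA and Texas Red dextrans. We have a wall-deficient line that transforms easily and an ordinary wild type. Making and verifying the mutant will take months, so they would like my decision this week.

Most people would start with the wall-deficient line, expecting easier transformation and more membrane stretch. Yet such cells can give no calcium spikes on dilution, whereas roughly half to two thirds of walled cells respond. If the parent is already flat, a flat knockout tells me nothing about the channel.

I will therefore build it in the walled wild type. The evidence for the wall's role is thin and the mechanism is unproven, so I will image both candidates before committing. A salt test cannot settle the choice, because wall-deficient cells can be the better salt responders.

The pilot needs a rapid switch from buffer to deionized water with 50 µM CaCl₂, since halving the buffer strength is too mild. I will score green/red ratios more than 3% above their fitted baseline for two or more consecutive frames, checking unstimulated cells for false events. A 10% cutoff would discard most real spikes. Once the parent spikes reliably, losing that response in the knockout will mean something.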